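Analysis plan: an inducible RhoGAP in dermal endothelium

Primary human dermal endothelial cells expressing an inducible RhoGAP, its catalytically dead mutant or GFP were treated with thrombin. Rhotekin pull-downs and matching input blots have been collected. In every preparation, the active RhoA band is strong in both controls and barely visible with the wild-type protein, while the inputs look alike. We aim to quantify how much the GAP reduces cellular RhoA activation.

Ordinary densitometry is the natural first choice, and we will use it. Lysates can mislead when a GAP suppresses Rho only at the basal membrane and leaves the total unchanged, as DLC1 can in endothelium. Here the total plainly falls, so the assay already captures the effect and membrane imaging is unnecessary.

Using unsaturated exposures, we will subtract background and divide active RhoA by total RhoA. We will report the wild-type ratio relative to each control, with confidence intervals, treating independent preparations as replicates.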